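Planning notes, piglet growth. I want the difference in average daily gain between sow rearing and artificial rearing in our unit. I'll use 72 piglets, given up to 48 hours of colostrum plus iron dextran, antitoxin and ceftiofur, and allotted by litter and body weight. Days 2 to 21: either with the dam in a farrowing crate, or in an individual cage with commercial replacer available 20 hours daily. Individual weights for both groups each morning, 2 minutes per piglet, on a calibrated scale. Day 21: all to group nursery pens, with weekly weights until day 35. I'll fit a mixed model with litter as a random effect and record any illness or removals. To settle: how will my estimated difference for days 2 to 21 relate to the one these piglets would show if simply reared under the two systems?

The main way the study could depart from ordinary rearing is through the daily weighing. Catching and lifting a piglet causes a brief stress response and may interrupt feeding. Any growth cost shared by both groups cancels in the difference, so only an unequal cost matters. Some inequality is plausible, because a sow-reared piglet can miss a nursing, whereas a caged piglet can return to its replacer at will.

The likely size is small. Two minutes is about 0.14% of the day, piglets tend to habituate to repeated gentle handling, and sows nurse roughly 20 to 24 times daily. Even losing one entire nursing every morning, with no compensation, would cost about 4 to 5% of intake, or roughly 10 g/day against a typical gain of about 250 g/day. Most weighings will fall between nursings, and delayed feeds are partly made up, so a realistic differential is a few grams per day at most. That would matter only if the systems were almost tied.

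Gut fill could also differ at the morning weighing, particularly if it follows the four hours without replacer. However, a rough discrepancy of 50 g at the final weighing, spread over 19 days, is under 3 g/day. Weighing at a consistent point in the feeding schedule keeps this minor. Individual housing, replacer composition and separation from the dam are parts of the systems being compared, so their effects belong in the estimate.

The estimated difference for days 2 to 21 should therefore closely match the one these piglets would show if simply reared under the two systems, within sampling error and with no material distortion from weighing. It applies to the systems as run in this unit, including the litter sizes left on the sows, and the plan can proceed as written.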